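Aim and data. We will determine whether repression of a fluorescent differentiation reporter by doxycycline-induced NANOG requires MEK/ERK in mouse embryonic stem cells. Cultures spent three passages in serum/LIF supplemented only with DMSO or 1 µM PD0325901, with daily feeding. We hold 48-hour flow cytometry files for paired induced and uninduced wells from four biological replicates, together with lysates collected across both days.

Analysis. A response that survives an inhibitor shows pathway independence only if the pathway stayed off throughout. That requirement can fail in 2i, where CHIR99021 restores phosphorylated ERK (pERK) from roughly 8 hours after feeding despite PD0325901. Our cultures contain no CHIR99021, and PD0325901 alone in serum/LIF maintains suppression over a daily feeding interval. The standard comparison of inhibitor against vehicle is therefore appropriate, and no further media are needed.

For each replicate and medium, we will subtract background from the reporter medians and compute repression as 1 − (induced/uninduced). We will report the paired difference between DMSO and PD0325901 with its confidence interval.

The existing lysates will provide routine controls for NANOG induction, pERK, and total ERK. Reports on these inhibitors are not uniform across laboratories, so anyone applying this plan should confirm suppression in their own line.

Provided those controls pass, loss of repression in PD0325901 will be read as MEK/ERK dependence, and undiminished repression will be read as independence.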